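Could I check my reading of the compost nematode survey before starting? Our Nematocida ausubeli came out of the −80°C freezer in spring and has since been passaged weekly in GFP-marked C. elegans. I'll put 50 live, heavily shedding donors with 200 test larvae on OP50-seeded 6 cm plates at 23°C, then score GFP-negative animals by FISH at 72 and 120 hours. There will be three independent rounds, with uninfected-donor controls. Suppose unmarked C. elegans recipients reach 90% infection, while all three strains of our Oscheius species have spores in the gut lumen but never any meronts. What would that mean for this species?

A negative result depends first on whether the animals met enough viable parasite. Your donors are also competitors: they and their offspring will eat the lawn, and crowded, hungry larvae may stop feeding or enter dauer. That could spare a species for reasons unrelated to resistance. But spores in the Oscheius lumen show that they fed on contaminated material, and 90% infection in C. elegans shows that this arrangement delivers infectious spores. Continuous shedding also gives repeated opportunities for invasion, so crowding is a poor explanation for a complete absence.

I also considered whether the scoring could hide infection. Cuticles differ in permeability, but fixation that lets you detect luminal spores by FISH should expose the surrounding intestinal cells, and meronts lack the wall that makes spores difficult to stain. At 23°C, 72 and 120 hours allow ample time for even considerably slowed growth. Any donor offspring that lost their GFP would add infected animals to your count, so that error cannot produce your negative.

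The history of the stock matters a little more. Weekly passage maintains the parasite while also selecting for performance in C. elegans, and freezing may have narrowed its diversity. Still, a few months is unlikely to have erased an existing ability to grow in all three Oscheius strains. It simply means that your conclusion belongs to this isolate, as it would with any single stock.

What the design leaves open is where infection stops. Spores might never fire in that gut, might fire without entering cells, or might deliver sporoplasms that are promptly eliminated. All three give the same answer for a host range survey, so you need not separate them.

I would read the result, with good confidence, as showing that your Oscheius species, as represented by these three strains, ingests this N. ausubeli isolate but does not support its development under these conditions. Go ahead as planned and record it as resistant to productive infection.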